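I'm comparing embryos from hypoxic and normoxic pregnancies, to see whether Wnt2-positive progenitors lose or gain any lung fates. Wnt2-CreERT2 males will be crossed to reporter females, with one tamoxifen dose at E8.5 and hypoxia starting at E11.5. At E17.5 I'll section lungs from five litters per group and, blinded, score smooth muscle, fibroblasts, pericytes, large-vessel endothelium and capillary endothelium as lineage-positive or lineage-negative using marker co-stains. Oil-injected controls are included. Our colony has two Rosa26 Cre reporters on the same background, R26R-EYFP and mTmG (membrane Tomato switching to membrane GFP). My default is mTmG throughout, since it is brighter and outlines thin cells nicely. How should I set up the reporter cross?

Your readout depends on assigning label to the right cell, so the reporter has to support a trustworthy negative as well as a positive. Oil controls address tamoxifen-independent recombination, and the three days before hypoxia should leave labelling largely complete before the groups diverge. Neither safeguard makes a negative trustworthy, since that depends on how many founders of each compartment recombine after your one dose. Suppose, for illustration, that twenty progenitors supply the capillaries you section. If each has a 20% chance of being marked, you miss them all about 1% of the time. At 2%, you miss them all in about two thirds of embryos, however bright the protein. Such frequent blanks could hide or mimic an effect of hypoxia.

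The arithmetic shows why efficiency matters, but it cannot rank your reporters. It took an experimental comparison to show that Wnt2-CreERT2 switches on R26R-EYFP much more readily than mTmG, often by a factor of ten or more, and that capillary labelling is especially easy to lose with the latter. The data are few and the ratio varies considerably between litters.

I would breed your males to R26R-EYFP females for the hypoxic, normoxic and oil-injected pregnancies, and amplify the signal with anti-GFP. A small side cross to EYFP/mTmG females would test the choice, because each embryo inherits one reporter under the same maternal dose. Compare the proportion of lung cells labelled within each of those litters.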